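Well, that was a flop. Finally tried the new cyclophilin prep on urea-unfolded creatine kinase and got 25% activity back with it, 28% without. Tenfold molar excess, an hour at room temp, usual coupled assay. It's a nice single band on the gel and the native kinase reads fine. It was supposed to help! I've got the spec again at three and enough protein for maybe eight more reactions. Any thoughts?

Your cyclophilin may be fine. I'd read 25% and 28% as the same, and my best bet is that an hour's endpoint missed any effect. Cyclophilin speeds up proline isomerisation, which often changes the refolding rate without improving the final yield. In order, I'd consider these explanations:

1. Both reactions had already finished. Earlier sampling will reveal any acceleration.
2. Aggregation or oxidation limits recovery. Creatine kinase is prone to both, and cyclophilin won't reliably rescue either. Try threefold less kinase, rapid mixing and 1 to 2 mM fresh DTT, with residual urea around 0.1 M or lower.
3. The prep is inactive, which a single band can't rule out.

At three, spend six reactions on duplicates of cyclophilin, cyclophilin plus cyclosporin A, and cyclophilin with the lower kinase concentration. Run matching buffer controls at both kinase concentrations, and keep DTT and solvent equal throughout. Preincubate the cyclosporin for 15 minutes at about twice the cyclophilin concentration, or save those reactions if you have none. Have the cyclophilin in the buffer before adding unfolded kinase, ideally at 1 µM or more, since its concentration matters more than the molar excess.

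Take aliquots from each tube at roughly 2, 5, 10, 20, 40 and 60 minutes, staggering the starts. Keep the reads short, because refolding can continue in the cuvette.

A faster rise that cyclosporin abolishes means the prep works. Better percentage recovery with less kinase points to aggregation, while improvement everywhere with fresh DTT suggests oxidation.

If the curves overlap, use the remaining protein in the standard chymotrypsin-coupled peptide assay, at about 10 °C and 390 nm, which needs only tens of nanomolar cyclophilin. If it fails there, make a fresh prep. If it passes, accessible prolines probably aren't limiting your kinase's refolding, and RNase T1 would be a better test substrate.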